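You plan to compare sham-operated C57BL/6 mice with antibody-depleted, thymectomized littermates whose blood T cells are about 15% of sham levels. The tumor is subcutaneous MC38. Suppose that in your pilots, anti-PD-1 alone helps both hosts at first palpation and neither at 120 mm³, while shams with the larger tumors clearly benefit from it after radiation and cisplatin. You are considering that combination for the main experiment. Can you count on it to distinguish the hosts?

Yes, in this case. With this strain, tumor, site and depth of lymphopenia, controls benefit from anti-PD-1 after chemoradiotherapy and depleted mice do not. Without it, you have one test that both hosts pass and one that both fail, and the deficit stays hidden.

After chemoradiotherapy, depleted mice have too few PD-1-positive CD8 cells, although those inside tumors still function. Whether the treatment uncovers that shortage or partly causes it is unresolved.

Confirm first that your pilots show the lack of response across 100–200 mm³. Results differ among laboratories, and in several the antibody alone slows MC38 at those sizes.

Then inject fresh cohorts with 100,000 cells under the thigh skin. When tumors reach 100–150 mm³, deliver 12 Gy locally with 4 mg/kg intraperitoneal cisplatin. Counting that as day 0, inject 10 mg/kg anti-PD-1 or isotype intraperitoneally on days 2, 5 and 8. On the first run, measure blood T cells on either side of chemoradiotherapy and reconfirm the sham benefit.

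Test the host × treatment × time interaction, report the pilots too, and restrict your claim to blockade following chemoradiotherapy.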